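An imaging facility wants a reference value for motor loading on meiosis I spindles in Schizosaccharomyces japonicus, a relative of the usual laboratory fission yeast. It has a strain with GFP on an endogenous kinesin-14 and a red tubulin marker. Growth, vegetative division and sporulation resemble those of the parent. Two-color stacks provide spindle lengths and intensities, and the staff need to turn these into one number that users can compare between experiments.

Each image arises from a spindle built with the tagged motor itself. The fusion therefore supplies the signal and also helps shape the structure being measured.

1. Write any spindle property as Y(tagged) = Y(untagged) + D, where D is the tag's effect. D can depend on division type, medium and phase.

2. Normal vegetative division shows only that D is small under that condition. Spore counts add little, because abnormal spindles often finish. In S. pombe, fusions that pass such checks can be clearly defective in meiosis I. That evidence covers few constructs and does not establish the same in S. japonicus, so D must be measured here.

3. Finding D requires tagged and untagged strains with the same tubulin marker. Film both in rich-medium mitosis, mating-medium mitosis and meiosis I. Comparing D between the first two isolates medium, and between the last two isolates division type.

4. Since D may appear late, take stacks every minute through breakdown, allowing three to four hours initially. Divide traces into assembly, metaphase and anaphase, and compare duration, length and velocity within each.

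5. A weakened motor should partly resemble its mutant, so score the mutant's defects too. Protrusions, for example, escape pole-to-pole measurements.

6. A defect of frequency p goes unseen in n cells with probability (1 − p)^n. Setting this to 0.05 gives p ≈ 3/n, so thirty clean cells still permit about 10%.

7. Choose a phase with no detectable D. From sum projections, integrate line scans along the spindle and calculate R = (GFP − background)/(tubulin − background). Dividing allows for differences in microtubule content.

Report R with its phase, noting that a partly functional fusion may differ from native levels. If no phase matches, try another tag before issuing a reference value.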